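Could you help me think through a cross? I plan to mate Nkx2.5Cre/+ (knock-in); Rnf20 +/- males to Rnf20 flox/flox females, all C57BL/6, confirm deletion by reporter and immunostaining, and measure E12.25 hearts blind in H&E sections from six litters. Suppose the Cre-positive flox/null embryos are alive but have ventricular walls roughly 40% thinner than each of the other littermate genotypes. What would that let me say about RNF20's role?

Your cross gives four equally likely genotypes: flox/null and flox/+, each with or without Cre. Six litters of roughly seven or eight should provide about 10 to 12 embryos of each, ample for a 40% difference.

The first thing to weigh is that the knock-in removes one copy of Nkx2.5, a dosage-sensitive cardiac gene. Heterozygotes generally survive, with mainly subtle septal and conduction defects, and your Cre-positive flox/+ littermates carry the same lesion and the same Cre. If either explained the thinning, those hearts would be thin too, yet your mutants are 40% thinner than they are. The Cre-negative flox/null group likewise covers body-wide Rnf20 heterozygosity. Reduced Nkx2.5 could amplify the phenotype, but Rnf20 loss would still be what distinguishes the affected embryos.

Timing could matter if leftover protein outlasted the experiment. However, Cre starts at about E7.5 to E8, has only one floxed allele to remove, and acts over four days before collection. At roughly one division a day or faster, existing RNF20 would be diluted more than tenfold even without degradation, and your immunostaining checks this directly.

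General developmental delay could also thin the wall, which is thickening at this stage. Explaining 40% would probably take a lag of a day or more, which would be evident from limb shape and embryo size at dissection.

You could therefore conclude that RNF20 is required in the Nkx2.5 lineage for normal ventricular wall thickness by E12.25, stating that this was measured on an Nkx2.5 heterozygous background. Use the Cre-positive flox/+ embryos as the main comparison. Because that lineage includes some endocardium, epicardium and pharyngeal tissue, the result would not establish a cardiomyocyte-autonomous role. Whether the cause is reduced proliferation, cell death or altered differentiation, and whether H2B ubiquitination mediates it, would be the next questions.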